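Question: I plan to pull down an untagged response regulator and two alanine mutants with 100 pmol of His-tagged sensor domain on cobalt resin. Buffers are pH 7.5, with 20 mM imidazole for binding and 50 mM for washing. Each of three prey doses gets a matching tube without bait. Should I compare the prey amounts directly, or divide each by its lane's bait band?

Best answer: Most people would worry about prey sticking to the resin, but your bait-free tubes let you subtract that. I'd look harder at correcting one measurement with another that the same process can move, since you may cancel real signal. On exon arrays, an algorithm that overstates a gene's rise makes its exons look skipped, simply because they're judged against it.

Your bait band could overcorrect too. Under these washes, bait recovery can climb with binding prey while staying flat with a defective mutant. Dividing would make your alanine substitutions look milder than they are.

Compare directly. Keep resin, washes and loading equal, convert bands to picomoles, subtract background, and calculate bound mutant over bound wild type at each dose. Add a bait-only tube and graph bait recovery separately. Unless it proves independent of prey across replicates, any per-bait figure should use your 100 pmol input.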